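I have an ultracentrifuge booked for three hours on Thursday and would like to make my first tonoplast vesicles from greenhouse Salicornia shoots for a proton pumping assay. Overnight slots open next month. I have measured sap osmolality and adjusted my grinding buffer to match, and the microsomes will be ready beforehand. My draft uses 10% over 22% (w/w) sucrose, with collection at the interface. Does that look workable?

Change the layers before Thursday. Salicornia tonoplast can be unusually heavy: the estimate for S. bigelovii shoots is 1.11–1.13 g/mL, corresponding to about 26–31% sucrose. Vesicles like that would travel straight past your interface.

Pour 22–24% over 32–34% instead, spin for two to three hours at 100,000 × g in the cold, and recover the band between those two solutions. These concentrations are an untested first guess. Keep the upper band and pellet too, and compare total V-ATPase across all three. Check your band for plasma membrane, thylakoids, mitochondria and endoplasmic reticulum.

Pumping has not been established for these denser fractions, so verify that ATP drives fluorescence quenching, bafilomycin blocks it, and ammonium restores the signal. Do not wash with urea or carbonate.

When you get an overnight slot, run a continuous 20–45% gradient for about 14 hours at the same force. Find the V-ATPase maximum among twelve fractions, measure its sucrose with a refractometer, and reset your two layers to flank it.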